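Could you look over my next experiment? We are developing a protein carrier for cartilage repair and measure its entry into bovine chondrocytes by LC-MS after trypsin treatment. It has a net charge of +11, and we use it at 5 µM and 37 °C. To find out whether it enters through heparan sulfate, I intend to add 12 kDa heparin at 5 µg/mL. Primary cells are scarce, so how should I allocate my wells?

Spend your first wells on several heparin doses. Your proposed dose leaves protein in excess, and long chains can then collect it into micrometre-sized aggregates that cells appear to endocytose readily. Uptake could climb severalfold even if entry normally requires heparan sulfate. Trypsin cannot remove material already inside.

1. Work out R, the number of proteins supplied per chain. Dividing 5 µg/mL by 12 kDa gives 0.42 µM chains, so your R is 12.

2. Obtain n, the number a chain can bind. Calorimetry is best, but dividing heparin's roughly 55 negative charges by your 11 positive ones suggests five. R would equal n at 12 µg/mL.

3. Run 0, 1.5, 5, 12, 36 and 100 µg/mL before choosing replicate numbers. This matters most, because low doses can inhibit as well as enhance, laboratories disagree, and the ratio cannot tell you which you will get. Your competition control should start at R = n/3, meaning 36 µg/mL or more.

4. Examine protein alone and low-dose and high-dose mixtures by dynamic light scattering. Give cells the mixtures unspun and unfiltered so that any particles remain.

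5. Repeat any dose that increases uptake at 4 °C, where endocytosis stops but direct translocation continues. Heparin should now inhibit. Use chilled protein alone as the reference, since cooling may itself cost about half the signal.

6. Substitute a fragment of about 20 sugar residues, which should neither aggregate the carrier nor boost entry.

An increase that accompanies particles, reverses on chilling and disappears with the fragment points to aggregate endocytosis. It would not establish better cytosolic delivery, because lysates include endosomes. Test heparan sulfate dependence separately with heparinases.

The mechanism is inferred from limited evidence, and your carrier may show only competition, so do the pilot in your actual medium.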